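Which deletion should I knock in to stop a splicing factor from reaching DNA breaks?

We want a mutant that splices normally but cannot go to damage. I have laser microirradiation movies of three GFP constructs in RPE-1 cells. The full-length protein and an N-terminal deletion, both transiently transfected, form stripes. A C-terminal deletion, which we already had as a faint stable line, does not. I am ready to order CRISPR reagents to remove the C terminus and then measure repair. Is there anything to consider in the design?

Best answer: A stripe reports how much protein is free to move as well as how well it binds. Below saturation, its strength is roughly proportional to the number of sites times affinity times the free fraction. Your only negative construct is also your only faint stable one. It could bind damage perfectly well and still be tied up in spliceosomes, while the transfected constructs have molecules to spare. Hold the order until you have separated those possibilities.

Matching expression matters most. Transfect all three constructs, measure nuclear brightness before damage at identical settings, and compare them over the same range. Include full-length cells as faint as your stable line. If those are also flat, your present negative says nothing about the C terminus.

Next, give low-expressing cells of each construct vehicle, 50 μM DRB or, separately, 100 nM spliceostatin A. Stopping transcription or splicing can free occupied molecules. Keep this to about an hour, because day-long exposure can lower RAD51 and other repair proteins.

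Record from the moment of irradiation, with GFP alone as a negative control. Using background-subtracted values, compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Let undamaged regions define a noise band around one. Count traces above it as recruited and those below it as excluded.

If the C-terminal deletion recruits when brighter and after either drug, it can still reach damage and is the wrong knock-in for your purpose. Check for release by photobleaching undamaged nuclei, where the drugs should hasten recovery. Faster recovery with weaker stripes at equal damage would instead suggest sites that need transcription.

If it stays flat wherever matched full-length protein recruits, it is a reasonable candidate, pending a splicing test. The evidence for limited availability comes from one factor in one cell type, so let these controls decide. Also stain for the endogenous protein at tracks, since overexpression cannot establish that it normally goes there.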